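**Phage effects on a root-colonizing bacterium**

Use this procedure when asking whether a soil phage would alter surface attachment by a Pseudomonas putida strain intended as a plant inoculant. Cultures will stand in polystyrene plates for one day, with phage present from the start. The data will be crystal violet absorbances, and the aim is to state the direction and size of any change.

1. Seed wells with 200 µL of culture at an OD600 of 0.15, leaving cell-free blanks to measure background staining.
2. Add 10 µL of plain medium to the baseline wells (U). This matters most, because heat-inactivated stock may promote biofilm, as phage Thanatos stock appears to in Shewanella oneidensis. Dividing by it could obscure a gain or magnify a loss.
3. Give other wells 10 µL of live stock at the working dose (P) or equally diluted heated stock that forms no plaques (H). Laboratories disagree on the heated-stock effect, so measure it in your own material.
4. Include phage-free lysate if you intend to attribute changes to infection, since stocks also carry debris and spent medium.
5. Stain at 24 hours, and complete three independent experiments to judge consistency.
6. Report P/U and H/U from each experiment's blank-corrected means. The second shows how far a heated baseline would shift the answer.
7. When H/U remains near one, use either baseline. When it does not, present live phage against both and judge attachment by P/U.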